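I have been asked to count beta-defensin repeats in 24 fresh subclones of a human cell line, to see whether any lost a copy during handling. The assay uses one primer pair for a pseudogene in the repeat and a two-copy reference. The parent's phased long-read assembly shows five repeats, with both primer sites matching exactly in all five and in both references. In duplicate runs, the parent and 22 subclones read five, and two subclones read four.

My first question is whether those fours could be fives with one copy failing to amplify. That happens when a variant lies under a primer, especially in pseudogenes from people whose repeats have never been sequenced, and duplicates won't reveal it. Here, though, every copy descends from a sequenced parent with matching sites, and the parent reads its full five. A new mutation in those few bases during brief culture is very unlikely. I'll check the controls as usual, round the ratios, and report that two subclones have lost a copy.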